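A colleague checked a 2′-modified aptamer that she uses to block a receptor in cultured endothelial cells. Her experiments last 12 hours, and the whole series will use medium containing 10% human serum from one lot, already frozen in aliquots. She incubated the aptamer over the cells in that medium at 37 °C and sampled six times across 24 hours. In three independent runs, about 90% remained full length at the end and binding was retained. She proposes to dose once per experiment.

Her conclusion is sound, and she can dose once as planned.

A result from one serum becomes misleading when it is used to predict survival in other people's blood. Nuclease activity varies enough to move a modified aptamer's half-life by upwards of tenfold. That is why a drug candidate needs several sera, early sampling and a clinically validated aptamer tested next to it.

Here, every experiment will use the very lot she tested. She also matched the serum percentage, temperature and cells, so she has directly measured survival under the conditions of use. Sera from more donors would describe conditions this reagent will never meet, and a clinical benchmark would not change her dosing. Her required lifetime comes straight from the length of the experiment.

She should record the half-life as greater than 24 hours in this medium, without extrapolating a precise figure from so little decay, and note the lot number. With most of the aptamer intact and functional after twice the time she needs, the receptor experiments can begin.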